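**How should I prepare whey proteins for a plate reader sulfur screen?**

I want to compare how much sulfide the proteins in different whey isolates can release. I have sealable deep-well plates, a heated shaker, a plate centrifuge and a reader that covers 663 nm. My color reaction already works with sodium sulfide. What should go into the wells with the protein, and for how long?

Use only trisodium phosphate (0.2 M final), SDS (0.12 M) and zinc acetate (about 40 mM), with roughly 0.5 mg protein in 215 µL. Add everything before heating, seal tightly and shake for 45 minutes at 95 °C. Then spin, wash the precipitate and run your color reaction.

Resist adding ascorbate to help things along. Alkali liberates the sulfide by itself, and ascorbate greatly reduces recovery in NaOH at 80 °C. Plain NaOH works, but varies more than phosphate. Plates may warm slowly, so confirm that longer heating adds no signal.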